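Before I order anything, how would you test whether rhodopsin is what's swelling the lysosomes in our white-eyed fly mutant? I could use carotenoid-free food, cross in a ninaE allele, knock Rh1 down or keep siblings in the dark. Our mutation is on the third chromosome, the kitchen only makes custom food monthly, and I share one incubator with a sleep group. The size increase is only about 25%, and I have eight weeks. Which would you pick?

I'd pick carotenoid-free food, because it greatly reduces Rh1 without changing the genetic background, which matters with a 25% effect. Request the next batch now and raise mutants and white-eyed controls on it from eggs, alongside the same recipe supplemented with beta-carotene. Confirm depletion by Rh1 western blot. If the size difference shrinks on depleted food and returns with supplementation, rhodopsin is a strong candidate.

While waiting, put siblings in a ventilated, light-tight box inside the incubator, leaving the sleep group's schedule untouched. Rescue would implicate light-driven turnover, although failure wouldn't exclude Rh1, which is still made in darkness. Also stain for Rh1 in the enlarged lysosomes.

Check lux at the vials and keep the lit groups under the lighting that gave you the phenotype, since dimmer days could hide it. If the difference is marginal, pilot five 12-hour days at about 2,100 to 2,500 lux with dark nights, in a separate enclosure at 25°C. The right exposure varies between mutants, so check rhabdomeres with phalloidin and dim or shorten it if they deteriorate.

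Measure about ten flies per group, blind and at the age when you normally see the phenotype, treating each fly as one replicate. Compare the mutant with its control within each condition, since deprivation itself shrinks rhabdomeres.

I'd skip ninaE for now, because it is also on the third chromosome and recombination would use most of your eight weeks. If the food can't arrive by week three, cook a small batch yourself or use Rh1 RNAi, provided the driver and hairpin are off the third. That still takes at least two generations, and their eye pigment markers could mimic rescue, so you would need a colour-matched control.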